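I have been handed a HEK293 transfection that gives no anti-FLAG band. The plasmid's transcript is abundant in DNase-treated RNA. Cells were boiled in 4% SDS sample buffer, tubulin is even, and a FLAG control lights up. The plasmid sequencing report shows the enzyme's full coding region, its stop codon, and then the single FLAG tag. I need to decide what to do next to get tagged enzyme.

Plenty of message with no band makes me think about recovery. SDS alone can underreport a protein, and if these cells could make tagged enzyme, I would compare lysis with and without 300 mM NaCl before considering turnover.

But the stop codon comes before the tag. Ribosomes finish before reaching FLAG, so the blank lane is exactly what this plasmid should give. No buffer can extract an epitope that was never made. I will remove the stop codon, confirm that the tag is in frame, and transfect again, keeping our ordinary lysis.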